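An immunologist would naturally assume that a stain which reveals the protein LRRK2 in human blood cells will work in mice, provided that the antibody binds both versions. Yet normal mouse cells can look just like cells lacking the gene, probably because they contain too little protein to clear the background.

A pain researcher might likewise expect the filaments used to prod a rat's paw to suit its chin. But a feeding rat often withdraws its chin only at forces beyond the paw set's 15 g limit, so skin that can feel appears numb.

In both cases, a test scaled to a responsive target records a less responsive one as a blank.

Exercise.

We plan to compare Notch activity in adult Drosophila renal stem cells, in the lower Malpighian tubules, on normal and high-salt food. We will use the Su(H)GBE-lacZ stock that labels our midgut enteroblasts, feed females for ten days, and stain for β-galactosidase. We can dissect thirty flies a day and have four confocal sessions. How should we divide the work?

Solution. This test, too, has been borrowed from an easy target. Enteroblasts correspond to the human cells and the paw, and renal stem cells may correspond to the mouse cells and the chin. If they signal weakly, even perfectly balanced batches could show background on both diets, hiding a real effect. Unlike the pain researcher, we cannot push harder, because stimulating Notch would change what we want to measure.

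In the midgut, Su(H)GBE-lacZ misses the low Notch activity of stem cells, whereas E(spl)mβ-lacZ detects it along with the much stronger enteroblast signal. Tubules need their own validation, so give the first session to mβ flies, reporter-free flies and mβ flies with adult-restricted Notch RNAi, all matched for temperature. Mount their midguts too, as a reference. A usable renal signal should stand above background and be abolished by knockdown. If it passes, run the remaining three sessions with mβ, including both diets equally in each.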